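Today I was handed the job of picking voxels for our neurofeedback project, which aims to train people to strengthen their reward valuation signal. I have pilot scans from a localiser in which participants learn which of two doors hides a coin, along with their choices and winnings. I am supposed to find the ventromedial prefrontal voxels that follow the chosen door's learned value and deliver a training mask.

A quick mask could leave us training confidence while calling it valuation. The two rise together, this region correlates with both, and our localiser never asked how sure anyone was.

I need new runs with a 50–100% rating of having picked the better door before each reveal. I'll z-score rating and chosen value within person and run, enter both as unorthogonalised cue modulators in one GLM, and compare their weights in an anatomical region. If value survives, I can justify the target. Otherwise, I can't call it value-specific, though value signals might still be there.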